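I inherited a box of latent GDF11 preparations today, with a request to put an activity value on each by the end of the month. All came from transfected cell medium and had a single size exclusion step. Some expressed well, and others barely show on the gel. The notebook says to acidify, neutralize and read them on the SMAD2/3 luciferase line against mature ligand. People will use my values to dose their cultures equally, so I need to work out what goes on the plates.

I should count only the activity that GASP1 blocks, and support it with a mock purification and protease activation. The reporter also sees activins and TGFβ, and one column leaves plenty of host protein. Anything latent in there could switch on with acid and titrate convincingly. My faint preparations are most at risk of inflated values.

First I need empty-vector medium purified the same way, with fractions, starting volume and concentration factor matched to each preparation. I will set aside untreated aliquots, keep samples, mocks and plain buffer at pH 2.5 for an hour, and neutralize them.

Each then goes on the cells at several non-saturating dilutions, with and without 100 nM GASP1. Follistatin or a receptor kinase inhibitor would block too broadly. I also need wells showing that GASP1 shuts off a comparable amount of mature standard. That standard must be GDF11, since GASP1 blocks GDF8 too and the two can differ severalfold in potency.

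The curve is nonlinear, so I will turn light into concentration before doing any subtraction. My value is (equivalents without GASP1 − equivalents with GASP1) × dilution factor. This assumes that activities add, which I will test by comparing dilutions and recovering a known spike from activated mock.

Whatever resists GASP1 should roughly equal the activated mock. If the mock signals and buffer does not, that points to something from the medium. Its identity is unsettled and the evidence is slim, so I cannot borrow one correction for the whole box. Any preparation that is mostly background needs more purification.

Last, I will transfect reporter cells with the tolloid protease TLL2 and add latent complex the next day, including mock, GASP1 and no-TLL2 wells. I want to see a TLL2-dependent signal that GASP1 blocks, though its size may differ from the acid result.

I will report GASP1-sensitive activity in mature GDF11 equivalents. I cannot call it mass released, because active ligand may stay attached to its prodomain.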